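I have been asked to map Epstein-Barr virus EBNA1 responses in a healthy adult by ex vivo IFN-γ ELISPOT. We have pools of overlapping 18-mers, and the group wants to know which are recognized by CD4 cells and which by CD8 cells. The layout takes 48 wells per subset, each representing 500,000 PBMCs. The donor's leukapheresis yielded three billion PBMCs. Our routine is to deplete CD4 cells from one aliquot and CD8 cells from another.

Does it matter that our routine throws away the captured cells? It would if a small blood draw limited the number of wells. In that case I would do a single anti-CD8 separation, use the unbound cells for the CD4 assay, and plate the CD8 cells on their beads. They respond about as well as CD4-depleted PBMCs without extra presenting cells, so I would need half the blood.

Here, 48 wells at 500,000 cells comes to 24 million PBMCs per subset, or 48 million altogether. That is under 2% of the leukapheresis. Saving half would buy me nothing, and I would have a new preparation to validate. I will follow the routine.

I will take two aliquots of 24 million, deplete one subset from each, discard the beads, and check the depletions by flow cytometry. Each preparation goes into 4.8 ml, plated at 100 µl per well. Because these are 18-mers, I will start at 3.3 µg/ml per peptide for CD8 responses and 0.33 µg/ml for CD4 responses, with spare cells to confirm both doses. I will develop the plate after 24 hours.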